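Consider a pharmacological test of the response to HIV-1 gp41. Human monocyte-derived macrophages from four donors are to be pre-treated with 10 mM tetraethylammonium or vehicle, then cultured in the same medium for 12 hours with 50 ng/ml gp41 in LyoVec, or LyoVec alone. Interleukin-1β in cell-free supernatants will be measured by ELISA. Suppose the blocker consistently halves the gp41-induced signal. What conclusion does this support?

The amounts are a useful place to begin. Your gp41 is present at roughly a few nanomolar, while tetraethylammonium is at 10 mM and stays in the medium throughout. The blocker is stable and far too abundant for the cells to deplete, so inhibition should last the full 12 hours. That concentration blocks sensitive potassium channels almost completely, others by about half, and some hardly at all. With roughly 140 mM potassium inside the cell and 5 mM outside, restricting efflux is a credible way to reduce inflammasome activation, and a partial effect is unsurprising.

Could the blocker simply be killing cells? To explain the result, it would have to remove about half the secreting population, and do so early enough to prevent their contribution. Tetraethylammonium is permanently charged, enters cells slowly and is generally tolerated at this concentration over such a period. Its salt adds roughly 20 mOsm to a medium of about 300, a rise of only 7%. Neither is likely to disable half of a non-dividing macrophage culture. A viability reading would confirm this cheaply, and your blocker-treated LyoVec wells will show any change in baseline release.

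The more relevant limit is what a 12-hour total can resolve. It combines uptake of the complexes, precursor synthesis over hours, and processing and release, which can take only minutes once triggered. A broad channel blocker could affect more than one of these, so halving the total does not mean that half the response uses a particular channel.

Your result supports the conclusion that gp41-induced IL-1β release is partly tetraethylammonium-sensitive, consistent with a contribution from potassium channels. It does not identify the channel, demonstrate potassium efflux directly or show that gp41 itself forms a pore. To test the efflux interpretation, see whether raised extracellular potassium also suppresses release while pro-IL-1β production is preserved.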